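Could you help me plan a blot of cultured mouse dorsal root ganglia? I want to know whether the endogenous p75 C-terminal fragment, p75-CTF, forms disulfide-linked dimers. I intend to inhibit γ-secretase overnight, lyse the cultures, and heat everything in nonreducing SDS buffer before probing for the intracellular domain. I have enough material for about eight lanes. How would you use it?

Hold some lysate back before adding sample buffer, so that you can try 1% β-mercaptoethanol if the fragment smears. With no reductant, p75-CTF in cell lysates can give a heavy smear and hardly any monomer, which could leave you with eight unreadable lanes. Including 1% appears to clean this up while keeping dimer linked through Cys257.

Spend two lanes on equal aliquots of one inhibitor-treated lysate, since overnight inhibition lets dimer accumulate. Bring one to 1% final β-mercaptoethanol and give the other none. Heat them identically and load them far apart on the same gel, because reductant diffuses. You are looking for less smear with no weakening of the band near 50 kDa. This check matters for your ganglia, as the condition isn't established across expression levels.

Even a good result won't show that every dimer survived, so treat dimer-to-monomer ratios as relative and compare only samples prepared alike. If the reductant-free lane is clean, keep that buffer. If it smears and 1% passes the check, run the remaining material at 1% and report that final concentration.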